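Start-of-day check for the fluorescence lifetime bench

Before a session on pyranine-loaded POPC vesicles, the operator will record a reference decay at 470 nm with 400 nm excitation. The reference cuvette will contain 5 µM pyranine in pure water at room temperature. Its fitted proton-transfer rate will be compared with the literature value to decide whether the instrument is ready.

1. Use about 9 ns⁻¹ as the target. The roughly halved apparent rate seen with dye trapped in POPC vesicles does not apply to this dilute solution in water.
2. Measure the cuvette directly, because there are no inside and outside populations to separate.
3. Include the instrument response when fitting the initial decay, since broadening can distort such a fast signal.
4. If the rate is well below target, correct the response or fit, as the standard's rate is established. Once it agrees, begin the session.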